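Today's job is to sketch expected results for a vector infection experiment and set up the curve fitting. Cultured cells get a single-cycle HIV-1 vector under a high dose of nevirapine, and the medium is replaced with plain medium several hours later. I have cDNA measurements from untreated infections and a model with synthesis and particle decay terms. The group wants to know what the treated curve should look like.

I could switch synthesis back on in the model at the medium change, but that would probably promise too much. Inhibition can persist after the drug is taken away. My sketch should stay level or creep upward for the first few hours, with late cDNA furthest behind.

Does my decay term cover this? At roughly 0.3 per hour, survival over four hours is exp(−1.2), or about 30%. Yet even that discount can leave predictions too high. The evidence is limited and the explanation open, so recovery has to be measured.

I will request untreated, pulsed and always-treated cultures with matched handling, sampled for early and late products at the change, each hour and much later. All curves will share one untreated denominator. My main comparison is the slope after removal against the opening untreated slope, with the always-treated arm showing leakage.

If the fit overshoots specifically after removal, I will add a delay or a permanently stalled fraction, then predict a pulse length I have not fitted. Until then, I cannot call the cultures synchronized.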